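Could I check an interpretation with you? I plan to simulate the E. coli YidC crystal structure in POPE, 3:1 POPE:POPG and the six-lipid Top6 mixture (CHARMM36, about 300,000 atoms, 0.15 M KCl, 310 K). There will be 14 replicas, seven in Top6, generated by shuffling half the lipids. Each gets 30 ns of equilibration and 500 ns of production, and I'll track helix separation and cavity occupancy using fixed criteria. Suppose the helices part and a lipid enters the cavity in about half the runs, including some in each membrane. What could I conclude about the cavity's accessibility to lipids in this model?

My first question is whether the lipids really find their own way in. A membrane builder can place a tail inside an open groove, and shuffling only half the lipids could carry that placement into several replicas. To explain this result, though, the artefact would have to recur in three separately built membranes. The outcome described is also a sequence of events, with helices parting and a lipid entering, which a glance at the starting frames can confirm. Shared starting positions matter little beyond that, since lipids diffuse roughly a few nanometres over 500 ns and the trajectories should diverge well within that time.

Next I wonder whether the opening is just the crystal structure relaxing. Thirty nanoseconds may not erase crystal packing or strain from rebuilt loops, and the first transmembrane helix is unresolved in the structure. That would worry me if every run sprang open as soon as the restraints came off, or if the helices unravelled. Opening in about half the runs looks more like a thermally crossed barrier, provided the fold stays intact. The missing helix could affect how well this transfers to the cell, but the question is about the model.

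Finally, is the sampling enough? Seven or so events are ample to show that something can happen. They are too few to compare membranes, especially with only three or four runs in each of the simpler ones, and entries without repeated exits don't establish an equilibrium.

So I would conclude that, in this model, the cavity is accessible to lipids through spontaneous helix separation on a timescale of hundreds of nanoseconds, and that access doesn't require PG or the particular Top6 lipids. I wouldn't read the one-half as an equilibrium occupancy, claim equal rates in the three membranes, or say whether the lipid pushes the helices apart or follows them.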